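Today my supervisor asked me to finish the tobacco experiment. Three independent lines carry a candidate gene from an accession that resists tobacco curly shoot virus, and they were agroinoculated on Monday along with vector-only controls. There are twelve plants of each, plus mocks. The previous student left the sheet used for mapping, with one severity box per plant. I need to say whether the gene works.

One box will not be enough. This gene may supply only part of the donor's protection, so a plant could hold a tenth as much virus, stay green and still curl badly. I would write down a high number and miss the effect.

I'll redraw the sheet with a 1 to 5 box for every prominent symptom and leave them uncombined. Around days 10, 14 and 28, I'll score coded plants against their own mocks. The question for each symptom is whether it is milder than in vector-only plants, which I'll answer with Mann–Whitney tests adjusted for multiplicity. The plants need not look like the donor.

Young leaves will go for qPCR, with fold reduction calculated as control load over line load. Less virus plus one improved symptom, reproduced across independent lines, counts as resistance, though incomplete if others linger.

There is too little evidence to predict the responsive symptom here, so I'll find it now and commit to it before a bacteria-free repeat. If nothing responds, I'll check splicing and protein first.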